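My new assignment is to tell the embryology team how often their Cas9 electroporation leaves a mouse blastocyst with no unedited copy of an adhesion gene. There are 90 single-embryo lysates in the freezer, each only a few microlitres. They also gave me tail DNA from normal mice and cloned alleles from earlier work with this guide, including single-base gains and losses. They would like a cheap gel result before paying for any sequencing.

The tempting plan is to place a primer over the cut and count empty lanes. However, Taq in 1.5 mM MgCl₂ can tolerate a one-base indel or even a three-base deletion, so I would undercount fully edited embryos. Most of my effort belongs in calibrating heat and magnesium against the cloned alleles.

1. I make a 400–500 bp outer product by ordinary PCR. An empty lane here is uninterpretable, as it could be failure or a large deletion.

2. I order a 20-base protospacer primer that stops just before the PAM or, to better exclude nearby insertions, on its first base. A Tm-matched reverse primer sits 150–200 bp away.

3. I run normal and mutant controls across an annealing gradient in regular mix, including Tm +4 °C, for 16–30 cycles. Reports conflict on whether this is enough, so I check magnesium as well.

4. I prepare 25 µl reactions containing 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng outer product. They receive 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM MgCl₂. I fix dNTPs and carryover, since changing them shifts free magnesium.

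5. The program is 95 °C for 1 minute, then 40–45 rounds of 15 seconds at 95 °C, 10 seconds at or above Tm and 40 seconds at 72 °C.

6. I take the lowest magnesium giving three normal bands out of three and no mutant bands, expecting a narrow window around 0.8–1.0 mM.

7. I serially dilute normal into mutant template, hoping to see roughly one part in a hundred. Evidence on blastocysts is thin, so I also take embryo-sized control inputs through both rounds.

8. I screen under standard and selective conditions with normal controls. Outer-positive, selective-negative embryos get sequenced to check the reading frame.

My report should note that edits outside the five bases before the PAM can pass as wild type.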